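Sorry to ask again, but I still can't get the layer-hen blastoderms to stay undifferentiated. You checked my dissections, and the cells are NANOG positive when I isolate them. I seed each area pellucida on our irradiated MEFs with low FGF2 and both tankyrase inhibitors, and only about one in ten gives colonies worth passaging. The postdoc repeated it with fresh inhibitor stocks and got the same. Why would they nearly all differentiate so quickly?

Most likely it's the MEFs. In low FGF2 with tankyrase inhibitors, chick blastoderm cells mostly differentiate on primary MEFs but usually form stem-like colonies on the STO mouse fibroblast line, for reasons that aren't known. NANOG-positive starting cells and the postdoc's matching result argue against your technique or stocks.

I'd switch to STO, treated with 10 µg/mL mitomycin C for two hours, washed, and plated on gelatin a day ahead. Keep both inhibitors and about 4 ng/mL FGF2, since higher doses impair passaging. These cultures last only several passages, so freeze early.

The other suspect is seeding each area pellucida intact, since large pieces tend to carry on developing. Disperse them gently and passage after two to three days, before they differentiate.

Feeder batches and breeds vary, so pool about ten embryos and compare MEFs with STO, each with large pieces and dispersed cells. You should see a difference by day 4, but confirm NANOG after two passages.

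If it still fails, or you need long-term lines, try ovotransferrin with about 2.5 µM IWR-1 and 1 to 3 µM of the PKC inhibitor Gö6983 in a serum-free base, leaving out FGF2 and the second tankyrase inhibitor. Titrate the ovotransferrin. Mammalian transferrin serves chick cells poorly, as does mouse LIF from feeders, so also test chicken LIF at 10 to 20 ng/mL. STO with buffalo rat liver conditioned medium is the established fallback.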